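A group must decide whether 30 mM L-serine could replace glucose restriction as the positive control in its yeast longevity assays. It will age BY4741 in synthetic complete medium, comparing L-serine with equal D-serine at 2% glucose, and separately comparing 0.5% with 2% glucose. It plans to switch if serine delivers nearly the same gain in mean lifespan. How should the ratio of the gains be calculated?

Most people would first divide L minus D by the gain from restriction. To see what this measures, call the untreated mean lifespan U and write each treated mean as U plus a gain:

L = U + l

D = U + d

R = U + r

The decision requires l/r, but the first attempt yields:

(L − D)/(R − U) = l/r − d/r

Equating the two assumes that d is zero. That is true at 5 mM, but D-serine extends lifespan at 10–30 mM. The ratio is therefore too low by d/r, and could lead the group to reject a good replacement.

Subtracting U instead gives the required quantity:

l/r = (L − U)/(R − U)

Age all four conditions together in triplicate, adding serine at inoculation, and estimate this ratio with a confidence interval. Expect about one or slightly more at 30 mM. Keep L − D as a separate measure of stereospecific advantage, and base the switch on (L − U)/(R − U).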